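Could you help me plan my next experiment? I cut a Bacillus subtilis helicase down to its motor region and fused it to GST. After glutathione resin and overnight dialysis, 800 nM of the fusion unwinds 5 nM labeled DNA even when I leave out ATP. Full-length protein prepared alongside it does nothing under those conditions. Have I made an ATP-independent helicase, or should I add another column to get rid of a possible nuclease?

Overnight dialysis can apparently leave a motor fragment loaded with nucleotide even when the full-length enzyme emerges empty. At your concentrations, one nucleotide per subunit would supply 160 per DNA molecule. Few proteins have been examined for this, so test yours before adopting either explanation.

Take buffer-blanked A260/A280 readings of both preparations, looking for a rise from the usual 0.6 toward 1. Dialyze the fusion through fresh changes until it levels near 0.6. Then assay equal amounts from before and after, omitting or supplying ATP. Restored dependence supports carryover, whereas persistent activity justifies investigating nucleases and passive melting.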